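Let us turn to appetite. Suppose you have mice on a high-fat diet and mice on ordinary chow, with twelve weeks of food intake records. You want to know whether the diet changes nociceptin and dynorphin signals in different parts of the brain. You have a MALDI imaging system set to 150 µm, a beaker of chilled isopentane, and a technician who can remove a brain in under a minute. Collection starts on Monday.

Most of you would reach for the beaker. But a frozen peptidase is still a working enzyme once it warms up. It eats your peptides on the way down in temperature, and probably again on the slide, so even with that technician you would be comparing leftovers.

Instead, denature it first. Get a conductive heat stabilizer to 95 °C ahead of time. Put in the intact, unfrozen brain, evacuate the holder, and use the fresh-tissue program that protects structure. Start within a minute of decapitation, equally promptly for both diets. Finish the cycle so the middle gets hot, and then freeze and store at −80 °C.

Your reward is roughly a two- to sixfold boost for many intact peptides, and nociceptin can become visible. Yes, the brain flattens a little, dries and develops small holes, but at 150 µm you can live with that.

Those are rough expectations from rats, so try some mice both ways. Divide dynorphin A(2–8) by dynorphin A(1–8) in each region. With heat, the numerator should shrink while the denominator grows.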